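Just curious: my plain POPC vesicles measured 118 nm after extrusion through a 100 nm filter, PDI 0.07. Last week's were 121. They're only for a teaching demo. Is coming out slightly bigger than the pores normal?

Yes, that's normal. POPC extruded through 100 nm pores commonly measures around 110 to 130 nm by dynamic light scattering. A PDI of 0.07 means you have a narrow size distribution, and the 3 nm difference from last week is ordinary variation between batches.

The vesicles can end up larger than the pores because they are flexible. They elongate as they squeeze through, then round up on the other side. Light scattering also weights its average towards the larger vesicles, since they scatter much more strongly, so the reported diameter is somewhat higher than you would get by counting and measuring them individually. If your software shows both intensity and number distributions, comparing the two makes a nice teaching point, although the number version is only an estimate.

There's no need for extra passes or a smaller filter, so use them as they are. Keep them capped in the fridge, away from light, and they should be fine for a sizing demo for a week or so. Avoid freezing them, which changes their size. On the day, dilute them in the same buffer you made them in, filtered to remove dust, and give the cuvette a few minutes to reach the instrument's temperature before measuring.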